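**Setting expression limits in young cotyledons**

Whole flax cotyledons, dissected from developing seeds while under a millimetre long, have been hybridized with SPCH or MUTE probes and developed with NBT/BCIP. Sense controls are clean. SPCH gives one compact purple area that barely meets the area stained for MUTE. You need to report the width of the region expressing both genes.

**Possible problem:** Solitary SPCH cells outside the purple area may be undetected, narrowing the measured overlap.

**Action:** Repeat the single-probe hybridizations using peroxidase-based tyramide fluorescence. Stain walls with 1% Calcofluor White in ClearSee for two days, then scan the entire cotyledon by confocal. Set each limit from the outermost epidermal cells containing clustered dots, provided sense controls show none.

**Check:** The evidence comes from leaves and is sparse, so compare both detection methods on cotyledons of equal size. Until then, do not report unstained tissue as negative.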